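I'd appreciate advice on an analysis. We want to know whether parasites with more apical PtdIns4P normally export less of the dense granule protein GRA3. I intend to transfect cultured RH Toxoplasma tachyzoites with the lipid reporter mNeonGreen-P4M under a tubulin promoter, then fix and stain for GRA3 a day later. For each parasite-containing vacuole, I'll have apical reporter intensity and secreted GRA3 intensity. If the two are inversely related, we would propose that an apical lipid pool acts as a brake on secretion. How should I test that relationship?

Most people would begin by plotting secretion against apical intensity for every vacuole. That could give you a convincing slope produced entirely by the reporter. In cultured RH tachyzoites, abundant P4M often generates an apical cluster of small vesicles containing dense granule cargo, and then labels it. Parasites with these clusters secrete about half as much GRA3. The reporter therefore moves both of your variables in just the direction your model predicts.

Establish which cells are usable before you fit anything.

1. Stain a dish for GRA3 at 24 hours after transfection, and photograph it with fixed settings that avoid saturation.
2. Pick about 50 bright, 50 dim and 50 untransfected vacuoles. Judge brightness over the whole parasite, so that you aren't simply sorting by the spot.
3. Score apical clusters in the GRA3 channel alone. This lets you assess parasites with and without reporter on equal terms. Expect one or two percent of untransfected vacuoles to have them.
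4. Compare the groups. If all sit at that baseline, keep P4M, and use a Golgi marker such as TgSORTLR to see whether any spot is Golgi. If clusters become more common with brightness, treat them as induced.
5. In that event, restrict the study to a brightness range in which GRA3 staining resembles that of untransfected parasites. There is no agreed threshold to borrow, so your own dish has to supply it. Exclude by brightness, since removing only the cells with spots would mean selecting on the variable you're studying.
6. If too few cells remain, change to GOLPH3, a weaker PtdIns4P binder that disturbs cargo only in occasional very bright cells. Repeat the scoring on whichever population you adopt.

Normal growth is no substitute for this comparison, because P4M cultures grow well for a week despite the clusters. Fit your relationship only in the population that passes, and drop the brake proposal if the trend depends on the bright cells.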